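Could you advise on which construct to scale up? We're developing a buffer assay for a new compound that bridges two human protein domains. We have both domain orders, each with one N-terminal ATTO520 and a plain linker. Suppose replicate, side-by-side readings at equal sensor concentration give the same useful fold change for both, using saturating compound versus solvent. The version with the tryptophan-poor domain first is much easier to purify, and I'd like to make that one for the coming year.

Make the one that is easier to purify.

Domain order costs you something when it is picked arbitrarily and the other arrangement would have responded more. That happens in purified rapamycin sensors built from FRB and FKBP12, where a single N-terminal dye gives a larger fold change with the tryptophan-rich FRB first. A second dye in the linker also lowers the response of that pair. For a new pair, the sensible start is therefore one dye and the tryptophan-richer domain first, followed by a comparison of both orders, since counting tryptophans isn't an established way to predict the winner.

The readings you describe are exactly that comparison. With the same dye, equal sensor concentrations and saturating compound, matching fold changes across replicates mean that convenience costs you no response. The tryptophan count gives no reason to overrule them.

Keep the single ATTO520 and the unlabelled linker, and calibrate the batch as usual, dividing fluorescence with compound by fluorescence with solvent. Go ahead and scale up the easier construct.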